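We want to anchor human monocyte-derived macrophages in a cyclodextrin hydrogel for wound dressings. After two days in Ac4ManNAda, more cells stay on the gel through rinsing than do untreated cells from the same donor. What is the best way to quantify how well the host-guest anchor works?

Retention counts arise from both chemical anchoring and the cells' own grip. In RAW 264.7 macrophages, adamantane labeling alone raises adhesion, CD11b, CD86 and F-actin without inducing nitric oxide. Whether human cells respond similarly needs checking.

Using one labeled batch, subtract retention on cyclodextrin-free gel from retention on your gel, and confirm that amantadine preblocking shrinks the difference. Separately, without cyclodextrin, compare those markers after vehicle, Ac4ManNAda, soluble adamantanes, ManNAc and Ac4ManNAc. Responses to free adamantanes but not the control sugars suggest tag-driven activation, which your original comparison would credit to anchoring.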